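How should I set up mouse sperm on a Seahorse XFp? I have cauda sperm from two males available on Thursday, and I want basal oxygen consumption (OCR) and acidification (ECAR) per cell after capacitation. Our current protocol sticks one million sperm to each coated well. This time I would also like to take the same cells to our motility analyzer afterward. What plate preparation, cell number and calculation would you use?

**Best answer:** Leave the plate uncoated and load about 8 × 10⁶ free-swimming sperm per 200 µl well. The XFp reads a temporary 2 µl chamber, which holds only 1% of a suspension. Your usual million would put just 10,000 sperm there, whereas eight million supplies 80,000. Despite the density, mixing and waiting restore oxygen between readings, and you can expect stable basal rates for roughly 50 minutes.

1. Finish capacitation in bicarbonate medium first. Using wide-bore tips, prepare sperm at 100 × 10⁶/ml.
2. Put 80 µl in each of six wells, leaving two blanks. Two males should suffice.
3. Spin at 1,300 × g for one minute in each plate orientation.
4. Replace the supernatant with 200 µl of modified Tyrode's medium (pH 7.4, 37°C, NaCl replacing HEPES and bicarbonate). Resuspend the sperm and fill the blanks.
5. Equilibrate for 12 minutes, then run cycles of two minutes mixing, one waiting and three measuring.
6. Drop the first two cycles and average cycles three to six. Check that rates hold steady and raw oxygen rebounds each time. If recovery is incomplete, mix longer or load fewer cells.
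7. For basal values, subtract the OCR left after rotenone plus antimycin A (1 µM each) and the ECAR left after 50 mM 2-deoxyglucose. Respiratory CO₂ also contributes to ECAR.
8. Afterward, mix each well and count a 10 µl sample. Calculate **rate per sperm = measured rate / (sperm per µl × 2 µl)**. Using the whole well's count would make the answer about 100 times too low.

Keep your motility wells drug-free and compare them with a time-matched aliquot, because post-run motility has not been established. This load comes from one strain and may not be optimal for yours. Watch for settling too, since it inflates per-sperm rates.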